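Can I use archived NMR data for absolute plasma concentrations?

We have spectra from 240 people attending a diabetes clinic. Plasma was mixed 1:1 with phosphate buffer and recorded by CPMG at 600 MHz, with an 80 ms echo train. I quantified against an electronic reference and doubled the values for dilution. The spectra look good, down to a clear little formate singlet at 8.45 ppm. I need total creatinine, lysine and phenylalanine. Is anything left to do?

Yes, because CPMG suppresses the protein-bound share. Many metabolites read up to 30% low, and lysine can lose half. Fortunately, fast-exchange binding broadens a peak as it drains its area, so you needn't rerun the patients.

Acquire well-shimmed protein-free standards of your metabolites plus formate, keeping buffer, temperature and apodization the same. Fit the full width at half maximum of one resolved line per compound, in Hz. For every patient and metabolite, calculate:

Shim = sample formate width − standard formate width

Excess = sample metabolite width − standard metabolite width − Shim

Total = Visible × (0.567 × Excess + 0.9984)

An excess of 0.60 Hz would turn 70 µM creatinine into 94 µM. Inspect the fits, since a 0.1 Hz error moves the factor by about 0.06. Adding a T₂ correction would count the loss twice.

Using endogenous formate is plausible but untested, and the coefficients come from one instrument at your settings, so check against certified or methanol-extracted comparable plasma. Slow exchange, vanished peaks and unresolved overlap defeat the method. Label your results as linewidth-corrected estimates.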